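A monocytic suppressor cell from a mouse tumour often passes less than 100 pA of proton current. Even slight electrical leak then drags the voltage at which the current seems to reverse toward zero. Acceptance standards devised for large, robust cells would probably reject many sound recordings.

Mammary progenitors grown singly in gel meet a similar obstacle. Some make clones too small to see, so counting visible organoids scores their wells as empty, although replating the contents yields colonies. In both fields, a test modelled on conspicuous examples removes modest ones before anyone examines them.

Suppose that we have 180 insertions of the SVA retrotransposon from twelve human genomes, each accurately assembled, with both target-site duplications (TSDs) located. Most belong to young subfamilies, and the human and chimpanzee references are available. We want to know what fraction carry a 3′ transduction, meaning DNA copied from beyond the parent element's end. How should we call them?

Any calling rule defines what a real case must look like. If that definition comes from the easiest cases, its mistakes fall on one class, and the survivors appear to confirm it. The tempting rule here demands 30 bp and one genomic match. Length would act as current size or clone size does, leaving transductions looking rarer and longer than they are.

Real SVA transductions can be about 9 bp long, often just the parent's own TSD, and longer ones can match several loci because sibling insertions carry them too. Keep all non-SVA sequence before the downstream TSD, except poly(A) and isolated tail substitutions. For short segments, narrow the candidate parents by subfamily and shared variants, and require a match immediately after a parent's tail, starting with its TSD. Label the unmatched ones unresolved. For longer segments, set aside hits followed by poly(A) or enclosed with an SVA in one TSD pair. The origin lacks these marks and is usually present in chimpanzee.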